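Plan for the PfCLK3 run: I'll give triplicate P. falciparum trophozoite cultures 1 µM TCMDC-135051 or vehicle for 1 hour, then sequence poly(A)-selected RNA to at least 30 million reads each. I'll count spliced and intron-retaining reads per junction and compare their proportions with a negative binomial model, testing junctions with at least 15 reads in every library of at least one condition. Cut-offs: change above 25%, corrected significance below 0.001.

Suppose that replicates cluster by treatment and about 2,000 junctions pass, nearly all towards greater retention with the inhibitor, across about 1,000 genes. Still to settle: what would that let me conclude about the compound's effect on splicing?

The measurement is the balance of retained and spliced reads at each junction. Both come from the same gene in the same library, so a change in overall expression scales them together and leaves the expected proportion unchanged.

Could abundance still create false hits through low coverage? Fewer reads make a proportion noisier, and a few junctions could be poorly measured in one condition, since the filter only requires coverage in the other. However, the count model allows for that uncertainty, and each hit must show a change above 25% at a corrected significance below 0.001 across triplicates. Sampling noise would not push about 2,000 junctions almost entirely towards retention, with replicates clustering by treatment. Coverage mainly determines where an effect can be detected, so weakly expressed genes will be under-represented and junctions that fail to pass are not necessarily unaffected.

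The one-hour exposure leaves little time for the cultures to diverge in stage. Poly(A) selection applies to both arms and, if anything, misses some incompletely processed RNA. The direction of change is also what inhibiting a kinase that regulates splicing factors should produce.

I could conclude that 1 µM TCMDC-135051 rapidly and broadly impairs splicing in trophozoites, increasing intron retention at about 2,000 junctions in about 1,000 genes, consistent with PfCLK3 inhibition.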